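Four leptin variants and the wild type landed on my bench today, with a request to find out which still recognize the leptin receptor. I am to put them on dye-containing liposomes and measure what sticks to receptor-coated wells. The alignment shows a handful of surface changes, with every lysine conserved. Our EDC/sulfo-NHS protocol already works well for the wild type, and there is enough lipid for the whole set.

Ordinarily I'd reuse that protocol throughout, but it could make an active variant vanish from the assay. Matching lysines needn't react alike, since other changes probably shift both attachment efficiency and orientation. I can't predict whether leptin is affected. So all five get one Avi-tag position, remote from the binding surface, followed by BirA biotinylation and removal of leftover biotin. I'll compare them at equal molar loading on a shared neutravidin-liposome stock. Any negative from direct coupling stays in my notebook as a possible artifact until checked that way.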